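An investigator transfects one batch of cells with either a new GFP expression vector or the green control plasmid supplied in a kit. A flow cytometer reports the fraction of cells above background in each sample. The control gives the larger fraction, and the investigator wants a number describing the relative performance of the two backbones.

A cell scores positive when its reporter signal plus autofluorescence crosses the gate. That signal depends on delivery, expression and the particular GFP. Even closely related GFPs can therefore give different percentages from identical backbones.

Let A be the new vector's percentage and C the control's. Define B as the percentage for the control backbone carrying the new vector's exact reporter and start context. Then:

A/C = (A/B) × (B/C).

Only A/B isolates the backbone, while B/C reflects the reporter. Unless the reporters already match, build that third plasmid, transfect all three side by side at equal molarity, and report within-day A/B across repeats.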